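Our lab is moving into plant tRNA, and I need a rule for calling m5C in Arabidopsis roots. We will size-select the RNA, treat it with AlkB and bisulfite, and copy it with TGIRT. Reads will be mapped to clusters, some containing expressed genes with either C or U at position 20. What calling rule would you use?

Any rule has to cope with counts drawn from more than one kind of template. Templates without the target are harmless only if they read faithfully, and otherwise they can supply positives of their own.

Your U20 members are the candidates. In zebrafish, modified U20, probably acp3U, outlasts AlkB and often yields C with TGIRT. I would suspect the same in roots, where it would give false D-loop methylation, but you need to check.

Make the rule allow for retention created by uridines. Add untreated and AlkB-only libraries, identify members by differences outside the site, and measure how often U20 reads as C after AlkB alone. At mixed positions, accept m5C only when independently identified C20 reads retain C, or when retention clearly exceeds that error rate times the U20 share. Never just divide by the C20 share unless the measured error is negligible.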